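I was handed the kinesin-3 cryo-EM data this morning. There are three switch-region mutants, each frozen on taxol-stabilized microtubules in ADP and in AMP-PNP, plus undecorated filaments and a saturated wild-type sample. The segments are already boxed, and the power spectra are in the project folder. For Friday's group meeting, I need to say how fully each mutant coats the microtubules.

The 80 Å layer line depends on both how many heads bind and how still they sit. These mutations could change either, so the spectra cannot settle coverage. I'll average segments in real space without favoring decorated ones, scale to the tubulin wall, and integrate a generous band outside it. Setting bare to zero and saturated to one gives my estimate. Plenty of density with a faint line will mean disordered binding. Since this scale is provisional and can miss very mobile heads, I'll check conflicting or low readings by co-sedimentation under matching conditions.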